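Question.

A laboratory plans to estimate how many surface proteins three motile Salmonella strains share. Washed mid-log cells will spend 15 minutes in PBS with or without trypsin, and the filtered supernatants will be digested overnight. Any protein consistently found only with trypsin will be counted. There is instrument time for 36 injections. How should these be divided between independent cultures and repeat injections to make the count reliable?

Model answer. Before allocating runs, examine the counting rule, which assumes that everything except the surface contributes equally to both tubes. If a treatment also changes the release or recovery of background material, that background passes as signal. Replication cannot remove an error that recurs in each pair.

Here the background is exported protein. Washed cells held briefly in PBS may yield almost none without trypsin, yet soluble FlgM appears after shaving, even when both supernatants are digested overnight. The cause is unknown. The count will tend to be too high, and repeats will make the false entries look convincing.

Trypsin-only detection does not establish surface location, so the rule must change first. Classify identifications as surface-anchored, secreted or cytoplasmic before comparing tubes. Count the anchored class, and list trypsin-only secreted proteins separately as showing protease-dependent recovery. Then favour independent cultures: six per strain, each split into two treatments and injected once, use all 36 runs. Assess lysis in every strain and treatment from ribosomal proteins and elongation factor Tu before comparing the lists.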